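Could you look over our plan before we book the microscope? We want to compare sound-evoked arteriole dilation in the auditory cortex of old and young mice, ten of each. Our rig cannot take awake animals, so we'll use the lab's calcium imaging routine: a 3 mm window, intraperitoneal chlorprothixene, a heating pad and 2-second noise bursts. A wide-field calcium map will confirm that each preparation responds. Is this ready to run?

Not quite. You are borrowing a preparation built for one kind of cell to measure another, and your quality check still looks only at the first kind. A drug given to keep an animal still can act anywhere between stimulus and readout. If it acts on the last link, every earlier link can pass inspection while the measurement fails.

Here the map vouches for neurons, but dilation needs working smooth muscle too. If the sedative holds back the vessels at both ages, you could conclude that ageing makes no difference, because neither group had much response to lose.

Chlorprothixene can in fact nearly abolish evoked dilation while wide-field calcium looks almost normal, possibly by blocking alpha-1 adrenergic receptors. The evidence is limited and other labs' results are mixed, so test it on your rig.

I would induce briefly with isoflurane and maintain both groups at about 1%, with no chlorprothixene even as premedication. That level delays dilation but preserves or enlarges it, whereas blunting is reported above roughly 1.5%. Wait for resting diameter to settle, and set your peak window from pilot traces. Before booking the full series, confirm that young mice dilate clearly beyond the fluctuations in silent trials.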